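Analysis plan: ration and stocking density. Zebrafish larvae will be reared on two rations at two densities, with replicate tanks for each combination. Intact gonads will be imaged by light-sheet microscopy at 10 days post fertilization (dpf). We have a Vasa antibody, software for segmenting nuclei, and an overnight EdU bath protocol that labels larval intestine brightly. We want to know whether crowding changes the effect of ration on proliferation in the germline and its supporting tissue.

The germline endpoint will be a phospho-histone H3 (pHH3) index. EdU will serve only for somatic cells, because immersion at this age can label most gonadal soma while missing multiplying germ cells entirely. All four groups could then appear identical. Neither bright intestine nor better optics protects against this, whereas pHH3 requires no uptake.

Stage-matched larvae will be fixed overnight in 4% paraformaldehyde at 4°C and held in methanol at −20°C for at least 16 hours. After rehydration, bleaching as needed and proteinase K digestion, they will be blocked for one hour. Mouse anti-pHH3 and rabbit anti-Vasa will be applied overnight at 4°C. We will develop pHH3 with an HRP secondary and fluorescent tyramide, detect Vasa with a fluorescent secondary at 1:500, and add DAPI. Digestion, primary concentration and tyramide time will be set beforehand on spare wild types against a no-primary control.

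Volumes will span each gonad in steps of 5 µm or less, with every cell counted once. The classifier must accept pHH3 throughout the nucleus, since requiring metaphase or anaphase shapes would discard prophase cells. With amplification and this rule, positives should be plentiful, on the order of half in normally growing larvae.

Each gonad's index will be 100 × pHH3-positive germ cells / all germ cells. We will model ration, density and their interaction, treating tanks as the replicates. Because G2 cells might contribute, the index will not be converted to a division rate or compared with somatic EdU values.

Germ cell counts at 8, 10, 12 and 14 dpf will test any difference, allowing a lag of about two days, and TUNEL will assess death. Experience with germline EdU varies among laboratories, so we will also score it in our reference group. Absent labeling alongside rising counts will be recorded as assay failure.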